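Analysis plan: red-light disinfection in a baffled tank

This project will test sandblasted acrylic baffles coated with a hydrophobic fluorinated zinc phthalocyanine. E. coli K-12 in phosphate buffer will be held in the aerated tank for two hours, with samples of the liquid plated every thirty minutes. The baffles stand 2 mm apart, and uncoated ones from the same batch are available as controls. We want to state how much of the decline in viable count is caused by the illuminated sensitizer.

The background for coated baffles will be measured on coated baffles in the dark. Bare roughened acrylic can remove a large share of suspended cells, apparently by adhesion, and a fluorinated coating can nearly eliminate that loss despite being hydrophobic. Subtracting the bare control would then remove a background that the coated tank does not have, understating killing.

1. We will run coated and bare baffles, each lit and dark, at least in triplicate, matching roughness, packing, aeration, temperature and sampling times.
2. For each run, we will calculate L = log10(initial count / final count).
3. We will compare the bare conditions. Similar losses will point to the support, while an excess under illumination will indicate light or heat damage.
4. The primary estimate will be [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. This compares each surface with itself and assumes independent losses.
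5. If the coated dark loss is negligible and the bare runs agree, essentially the whole reduction will be credited to photosensitization. The bare loss will be reported separately, however large it is.
6. If the coated dark loss is substantial, or light-induced attachment must be excluded, we will recover and plate attached cells and compare total survivors.

We will check the rate against transport. Singlet oxygen travels less than about 200 nm in water, so cells must approach the coating, although they need not stay attached. With D about 5 × 10⁻¹³ m²/s, the diffusion length √(2Dt) is roughly 85 µm in two hours. Slow killing in 2 mm gaps is therefore plausible.

To test for leaching, we will soak coated baffles in buffer, then illuminate that buffer with uric acid as a singlet oxygen probe.

Evidence for reduced adhesion is limited to liquid counts with one strain and one coating in buffer, so we will always measure the coated dark loss.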